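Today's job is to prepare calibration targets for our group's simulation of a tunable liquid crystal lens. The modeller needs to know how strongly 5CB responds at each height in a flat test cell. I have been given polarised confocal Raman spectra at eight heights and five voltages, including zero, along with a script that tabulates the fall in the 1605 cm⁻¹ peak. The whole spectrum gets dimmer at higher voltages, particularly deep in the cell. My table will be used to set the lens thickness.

The dimming of the whole spectrum is the clue, because reorientation alone should not weaken a polarisation-insensitive band. As 5CB switches, its refractive index changes and the focal volume shifts and spreads. The script counts the lost light as molecular rotation. Its apparent depth trend could be mostly optical, and we would build that error into the lens thickness.

I will extract two areas from every spectrum: S at 1605 cm⁻¹ and N at 625 cm⁻¹. After checking that N is steady under polarisation rotation in an aligned, untwisted cell, I will calculate R = (S_off/N_off)/(S_on/N_on) for every height and voltage. A single correction for the whole cell will not do, since the optical factor N_off/N_on depends on both.

The modeller will receive R with uncertainties that include the reference noise, plus field-off S/N as a separate indication of initial order. I will also supply the depth resolution so that the simulated profiles can be blurred to match. Normalising does not sharpen the scan or reveal very thin surface layers.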